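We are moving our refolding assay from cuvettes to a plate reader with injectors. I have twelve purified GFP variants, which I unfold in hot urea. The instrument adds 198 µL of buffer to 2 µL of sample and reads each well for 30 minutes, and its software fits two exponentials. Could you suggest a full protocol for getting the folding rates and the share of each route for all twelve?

The most important changes are a longer run and a reduced partner well for every variant. Purified preparations can apparently carry immature protein that refolds and then matures, typically giving 10–20% of recovery. In GFP this proceeds at about 0.02 min⁻¹, so a 30-minute run cannot define it, and a two-term fit should drag your slow folding rate downward.

1. Heat two aliquots of each variant for 10 minutes at 95 °C in 8 M urea with 1 mM DTT. Include 5 mM dithionite in one to reduce the chromophore.

2. Dilute both 100-fold at 25 °C into the same aerated, dithionite-free buffer. Add wells of undenatured protein to correct for bleaching.

3. Stagger the injections so that each well is initially read at least every 25 seconds. Limit evaporation and continue for about five maturation half-times, which approaches six hours for slow variants.

4. Fit each reduced well to F = A[1 − exp(−kmat·t)]. One reference well cannot serve the plate, because kmat spans roughly 0.01–0.1 min⁻¹ among variants.

5. Export the unreduced traces and fit F = Σ Ai[1 − exp(−ki·t)] with three terms, ordered from fast to slow, leaving k3 free. Drop the third if it is unsupported. Where kmat approaches k2, fix k3 at kmat and flag the amplitudes as uncertain.

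6. Plot the freely fitted k3 values against kmat. Agreement within uncertainty indicates maturation, especially if it holds across variants with different rates. Examine mismatches for aggregation or trapped intermediates.

7. For matching variants, report k1 and k2 with route shares A1/(A1 + A2) and A2/(A1 + A2). List A3/(A1 + A2 + A3) separately as maturation, and say whether your yields include A3, which inflates them.

The immature population is inferred from rates. You can check the assignment in a sealed, oxygen-free cuvette, where the third phase should be suppressed.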